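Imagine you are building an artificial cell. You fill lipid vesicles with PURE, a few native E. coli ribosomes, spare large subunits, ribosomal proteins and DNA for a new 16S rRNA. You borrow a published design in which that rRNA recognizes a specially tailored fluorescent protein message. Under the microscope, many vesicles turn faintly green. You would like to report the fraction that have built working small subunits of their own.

Most of us would set a threshold using empty vesicles and count the green ones. But the old ribosomes are in there too, and they are more active than anything you have just assembled. If they occasionally read that message, a vesicle glows without building anything.

So begin in a tube, with your own PURE and native ribosomes. Divide their blank-corrected output from the borrowed reporter by their output from one with an ordinary Shine–Dalgarno sequence. That fraction is the leak. You cannot look it up, because some labs detect none and others get around ten percent.

What if yours leaks? One option is to swap both the standard strong Shine–Dalgarno sequence and its partner on the 16S for their complements, preserving pairing and spacing, and supplying protein bS1. Native ribosomes now meet a site resembling their own tail, and leak can sink to background, about two percent. Check that yourself, and check that matched subunits clearly outshine native ones.

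Will the new subunits read other messages? Yes, and that's fine, because exclusion need only work in one direction. Now count, setting your threshold with vesicles that lack only the 16S template.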